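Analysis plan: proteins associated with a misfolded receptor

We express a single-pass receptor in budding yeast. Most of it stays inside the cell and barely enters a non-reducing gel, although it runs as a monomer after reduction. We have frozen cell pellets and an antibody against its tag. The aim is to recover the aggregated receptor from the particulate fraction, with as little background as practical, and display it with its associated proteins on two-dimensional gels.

The membranes will meet no detergent until they enter the complete reducing sample buffer. We will omit the Triton X-100 washes customary for inclusion bodies, because Triton can convert membrane-embedded aggregates into larger ones that this buffer cannot dissolve. Most of the receptor could then be discarded at clarification.

Volumes are starting points for 1 g of wet cells.

1. Cells will be broken in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.
2. Debris will be removed at only 800 × g for 5 minutes, since even a brief fast spin can remove aggregates.
3. Membranes will be collected from the supernatant at 16,000 × g for 45 minutes at 4°C. If rinsing is needed, we will use 1 mL of lysis buffer and repeat the spin.
4. The drained pellet will be mixed for one hour at room temperature in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is acceptable within this mixture, and DTT is required to break the cross-links.
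5. The extract will be clarified at 16,000 × g for 45 minutes at 20°C. The supernatant will receive ampholytes to 0.5% for focusing.
6. The residue will be boiled in 4% SDS with DTT, and equal proportions of both fractions will be immunoblotted.

Recovery will be calculated as supernatant signal / (supernatant signal + pellet signal). Any added wash will be judged against an unwashed aliquot. A parallel extraction without DTT, also spun for the full 45 minutes, will test for disulfide-linked material.

The basis for this precaution is qualitative and covers few proteins, so our own recovery measurement will guide the final protocol. We will also blot the 2D gel, because dissolved receptor may fail to focus. Very basic partners may require non-equilibrium pH gradient electrophoresis.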